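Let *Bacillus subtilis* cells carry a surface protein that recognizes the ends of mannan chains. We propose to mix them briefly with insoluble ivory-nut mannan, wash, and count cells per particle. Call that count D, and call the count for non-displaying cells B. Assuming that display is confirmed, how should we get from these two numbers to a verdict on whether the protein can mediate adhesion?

Declaring the protein inactive because D equals B could blame the wrong partner. Specific attachment, D − B, requires both a working binder and a surface it can grip. For baker's yeast displaying the end-binder Cea1A, that difference is negligible after brief contact with untreated New England Biolabs chitin beads, and large after partial chitinase digestion.

Mannan need not follow suit, so measure D − B on both untreated and washed, partly mannanase-digested particles. If both differences vanish, vary digestion and check soluble-ligand binding. Otherwise, use untreated particles if they work, and digested ones if only they do.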